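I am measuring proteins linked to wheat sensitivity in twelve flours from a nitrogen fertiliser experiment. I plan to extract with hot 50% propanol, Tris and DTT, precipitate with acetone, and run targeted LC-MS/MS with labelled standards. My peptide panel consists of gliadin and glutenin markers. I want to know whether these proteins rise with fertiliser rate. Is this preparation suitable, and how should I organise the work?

This preparation deserves caution when the targets are amylase/trypsin inhibitors (ATIs). Those minor, salt-soluble proteins, especially 0.19, 0.53 and WASI, can be under-recovered even when bulk yield is excellent. Mild ammonium bicarbonate may then give higher totals, although laboratories report mixed results and anyone measuring ATIs should compare both extractions.

Your panel measures gliadins and glutenins. They dissolve poorly in mild salt buffer, and hot aqueous propanol with a reducing agent suits them well. Go ahead as planned.

1. Mill the samples alike, determine moisture and total protein, and weigh replicate portions. Spread the fertiliser treatments randomly across preparation batches.
2. Extract in your hot propanol, Tris and fresh DTT. The alcohol dissolves gliadins, while reduction releases glutenin subunits from their polymers. Centrifuge, repeat the extraction and pool the supernatants, keeping time and temperature constant.
3. Precipitate with cold acetone. Avoid overdrying the pellets, which makes them difficult to redissolve.
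4. Redissolve, add the labelled standards, reduce and alkylate. Digest with the enzyme for which your markers were chosen. This is often chymotrypsin, because gluten has few trypsin sites.
5. Check which proteins share each marker, and report shared markers by protein group. Inject samples in random order with calibrants, blanks and a pooled control.
6. Convert the light-to-heavy peak ratios into nanomoles in the whole extract. Multiply by protein mass in kDa and divide by milligrams of flour to obtain mg/g, allowing for any marker that occurs more than once per protein.
7. Re-extract a few residues and assay your markers as an ordinary recovery check.
8. Relate the results to nitrogen rate, treating field plots as the independent units. Report values per gram of dry flour and per gram of protein, since fertiliser commonly raises total protein too.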